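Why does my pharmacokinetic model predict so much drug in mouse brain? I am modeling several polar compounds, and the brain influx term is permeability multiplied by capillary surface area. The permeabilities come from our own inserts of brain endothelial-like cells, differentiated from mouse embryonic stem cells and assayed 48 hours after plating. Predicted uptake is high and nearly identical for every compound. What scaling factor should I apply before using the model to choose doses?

Remeasure the permeabilities about a week after plating, once resistance has plateaued. Unlike many human iPSC models, these cells are still leaky at 48 hours, and no scaling factor can recover differences buried in leakage. Grow them on collagen IV/fibronectin, feed daily with 10 µM retinoic acid and track (resistance − blank) × area. Assay when your curve flattens within days 5–10, aiming for at least 300 Ω·cm². That threshold is unverified for small compounds, so include a similarly sized non-transported control. Then update the model and check its predictions in vivo.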